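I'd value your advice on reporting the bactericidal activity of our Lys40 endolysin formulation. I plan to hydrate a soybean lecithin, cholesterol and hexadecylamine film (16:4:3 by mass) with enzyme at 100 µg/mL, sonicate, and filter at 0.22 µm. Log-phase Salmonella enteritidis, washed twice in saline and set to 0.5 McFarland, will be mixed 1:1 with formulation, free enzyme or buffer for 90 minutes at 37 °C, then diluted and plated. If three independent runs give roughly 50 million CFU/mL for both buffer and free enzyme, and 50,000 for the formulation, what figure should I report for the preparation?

A 0.5 McFarland suspension contains roughly 100 to 150 million CFU/mL, so 50 million after mixing 1:1 is reasonable. The saline washes, buffer and incubation are evidently causing little loss, and the formulation lowers the count a thousandfold.

Lecithin and cholesterol should be essentially harmless, but hexadecylamine is a cationic amphiphile that can damage bacterial membranes. Depending on the total lipid concentration, it could account for much or even all of the killing. Sonication may also inactivate some enzyme, and the filter may retain both protein and lipid. Inactive free enzyme therefore does not prove that the liposomes work by delivering Lys40. However, the requested figure concerns the finished preparation, which includes its lipid and any processing losses, so these effects do not alter it.

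Cationic vesicles could also bridge washed cells into clumps that each yield one colony. Explaining the whole drop would require about a thousand viable cells per clump, surviving mixing and serial dilution, with almost no free cells remaining. A modest contribution is possible, but one that large is unlikely.

Finally, carried-over formulation could continue killing after sampling. With 0.1 mL plated, 50,000 CFU/mL gives about 50 colonies at a hundredfold dilution. That dilution, followed by spreading on agar, should leave little unbound activity if plating is prompt.

The figure to report is a 3.0 log10 reduction in viable count, or 99.9%, relative to buffer after 90 minutes at 37 °C, with no reduction by free enzyme. This sits right at the conventional bactericidal threshold. It should be attributed to the whole liposomal formulation, at a nominal final Lys40 concentration of 50 µg/mL. Matched empty liposomes would be needed to credit any of the killing to the enzyme itself.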